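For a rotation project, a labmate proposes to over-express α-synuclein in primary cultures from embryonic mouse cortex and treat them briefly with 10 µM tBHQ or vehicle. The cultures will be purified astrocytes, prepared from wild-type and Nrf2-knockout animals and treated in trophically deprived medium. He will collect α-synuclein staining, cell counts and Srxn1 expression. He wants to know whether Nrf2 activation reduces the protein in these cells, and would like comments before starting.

**Comments on the proposal.** The same treatment would be a poor test in cortical neurons. They keep Nrf2 epigenetically switched down, and 10 µM tBHQ fails to reduce their over-expressed α-synuclein detectably even after trichostatin A has restored Nrf2 expression. With neurons, he would need to follow trichostatin A with CDDO-TFEA before passing judgement on the pathway.

But he is studying astrocytes. In these cells, 10 µM tBHQ lowers over-expressed α-synuclein with no pretreatment, so both his compound and his concentration fit the question. He can carry out the work in the standard way.

1. Plate both genotypes at similar density, and confirm the identity of the cells with the lab's usual astrocyte marker.
2. Introduce the α-synuclein construct under identical conditions, with a marker that identifies expressing cells independently of their α-synuclein signal.
3. Give each genotype 10 µM tBHQ or the same amount of solvent for the planned exposure.
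4. Measure Srxn1 in parallel wells to confirm that the pathway responds in the wild type, using the knockout for comparison.
5. Fix and stain all groups together, and image them with the same settings. Measure background-subtracted α-synuclein per marked cell while blind to treatment.
6. Compare cell counts, so that loss of cells is not mistaken for loss of protein.
7. Express each treated value relative to the vehicle value for its own genotype. Repeat in independent preparations, and compare the treatment effect between genotypes.

A reduction in wild-type cells that is lost in the knockout would support an Nrf2-dependent effect. He should state that conclusion for astrocytes, because it would not tell him how neurons behave.

Nothing in this project requires trichostatin A or a replacement activator. I recommend approving the proposal as written.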